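Staining brain immune cells for tau protein is meant to show which antibodies help them take it up. Yet helpful antibodies can leave the cells dimmer, probably because they also hasten digestion. Brightness records what came in minus what went away, and that holds for any compartment with an exit.

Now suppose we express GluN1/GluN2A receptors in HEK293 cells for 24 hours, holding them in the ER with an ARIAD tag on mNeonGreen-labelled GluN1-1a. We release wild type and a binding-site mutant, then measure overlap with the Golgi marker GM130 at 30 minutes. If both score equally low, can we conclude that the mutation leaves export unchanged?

We are again reading entry from contents. The Golgi corresponds to the immune cell, and onward transport to digestion. A receptor that left promptly and one that never came would look alike, so we might acquit a damaging mutation.

As it happens, GluN1/GluN2A can reach the surface within an hour without measurably gathering in the Golgi, whereas GluN1/GluN3A gathers there. Quick transit, bypass and limited export all remain possible.

Because findings vary among laboratories, first test wild type at both locations, with GluN1/GluN3A as your Golgi control. Then compare the mutant after 60 minutes in 1 µM ligand, using anti-mNeonGreen staining of unpermeabilized cells divided by their native fluorescence.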